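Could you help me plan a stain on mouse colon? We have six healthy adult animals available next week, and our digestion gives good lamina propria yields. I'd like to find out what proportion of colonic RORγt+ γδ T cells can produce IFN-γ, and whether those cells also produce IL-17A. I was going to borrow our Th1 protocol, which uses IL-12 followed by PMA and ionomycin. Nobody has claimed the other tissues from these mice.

Make IL-23 your main priming condition, and collect the small intestines too. In small intestinal RORγt+ γδ T cells, IL-12 undercounts IFN-γ producers, mostly by missing those that also make IL-17A. Your Th1 protocol could therefore mislead you on both questions. The evidence is sparse and comes from steady-state small intestine, so use that tissue as your reference and treat colon as untested.

1. Divide each tissue's cells among four wells of complete medium at 37°C. Keep the animals separate so that your comparisons are paired.

2. Give the first well mouse IL-23 at a final 40 ng/mL and the second IL-12 at 20 ng/mL. Leave the other two without cytokine. Incubate for 3 hours, holding back the monensin.

3. Supplement the first three wells with PMA to 50 ng/mL and ionomycin to 750 ng/mL. Put monensin (GolgiStop, 1 µL/mL) into all four, and return them to the incubator for 3.5 hours.

4. Rinse in cold PBS and label dead cells and surface markers, including CD3 and TCRγδ. After fixation and permeabilization, label RORγt, IL-17A and IFN-γ.

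5. For each well, work out 100 × (IFN-γ+IL-17A+ count + IFN-γ+IL-17A− count) / live RORγt+ γδ T cell count. Deduct the fourth well's percentage. Present the two subsets as well as the total, described as capacity under the named stimulus.

Read the small intestine first. You should find distinct double producers after IL-23 and next to no IFN-γ in the unprimed third well. Then compare the first two colon wells to learn whether IL-23 has the same advantage there.

If both tissues lack IFN-γ, suspect the IL-23 reagent. Good IL-17A staining won't clear it, because IL-17A can appear without priming. If only the colon is negative, stain for Tbet, which the response needs, before drawing conclusions about those cells.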